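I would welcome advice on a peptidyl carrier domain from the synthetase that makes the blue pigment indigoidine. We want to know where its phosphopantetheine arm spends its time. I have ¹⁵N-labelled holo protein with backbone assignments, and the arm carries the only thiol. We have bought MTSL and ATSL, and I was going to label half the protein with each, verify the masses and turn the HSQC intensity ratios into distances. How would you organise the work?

A quick comparison of those two samples could place the arm too far from the very residues it approaches most. Although ATSL resembles MTSL, it can restrict a flexible arm and create two long-lived states, probably docked on the protein surface. The most informative peaks then double, while the mass still shows one species. Dividing by one component makes the intensity ratio roughly twice what it should be.

Make your reference by reducing the MTSL sample itself, which changes the label by just one hydrogen atom.

1. Record a ¹H-¹⁵N HSQC of the holo domain.
2. Remove all reductant and incubate with tenfold excess MTSL for 16 hours at 20 °C. Remove free label by size exclusion and verify the mass.
3. Acquire every paramagnetic dataset now, including amide proton R₂ rates. Try delays near 0, 8, 16 and 24 ms, then adjust to the decay.
4. Add fivefold excess ascorbic acid from a 200 mM stock to that tube and leave it for two hours at 25 °C. Do not use DTT or TCEP, which remove the label.
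5. Recheck the pH. Once bleached peaks have returned and stopped growing, repeat the measurements.
6. Overlay the reduced and holo spectra, count peaks, and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). Look for small shifts, around 0.1 ppm or less. Reject a doubled reference even without ZZ-exchange cross-peaks, since very slow exchange escapes that experiment.
7. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching shows only transient approach within roughly 10 Å, and even a free arm can broaden amides within about 12 Å of its serine.

If you suspect docking, label the arm's two amides with ¹⁵N by co-expression with a phosphopantetheinyl transferase and compare their relaxation with holo, because backbone shifts report mobility poorly.

The evidence against ATSL comes from one protein. If your domain cannot tolerate ascorbate, ATSL remains an option provided it passes the same checks.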